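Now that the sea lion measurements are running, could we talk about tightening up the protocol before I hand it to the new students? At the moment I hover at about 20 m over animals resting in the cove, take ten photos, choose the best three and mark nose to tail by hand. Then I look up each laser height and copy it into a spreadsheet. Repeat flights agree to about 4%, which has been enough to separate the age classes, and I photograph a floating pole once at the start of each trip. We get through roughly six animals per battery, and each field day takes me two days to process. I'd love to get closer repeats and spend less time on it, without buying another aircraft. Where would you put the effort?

I'd automate the height lookup first, since that should save time and spare the students copying errors. Have a short script or spreadsheet match each photo's timestamp to the median laser height over the surrounding second, correcting for tilt if logged and flagging gaps. Check the clocks every flight. Then mark animals in MorphoMetriX, which exports the measurements, and test the workflow on a day you've already processed.

For closer repeats, posture is probably the biggest gain, because sea lions stretch and retract their necks. Make a one-page sheet of acceptable and rejected images, showing a straight body, level head and visible tail tip. Keep three frames, but take them several seconds apart so they sample different moments. Photograph the pole at the end of the day too. If it repeats to 1% while animals vary by 4%, work on posture and marking. If it varies similarly, work on height.

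Try flying higher, too. Laser heights over water can be off by 30 to 40 cm despite a tighter specification, which is nearly 2% of length at 20 m and half that at 40 m. The gain is uncertain, especially with a wide lens, so fly ten separate hovers over the pole at each of 20, 30 and 45 m. Adopt the most repeatable height that still shows tail tips.

Six animals per battery is fine, since processing is your bottleneck. Automatic marking is only worth setting up for thousands of images.

Before the handover, have each student measure the same 20 images blind, aiming to agree with you within 1 to 2%. Include a few where the hind flippers could be mistaken for the tail, as that's an easy beginner's error.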